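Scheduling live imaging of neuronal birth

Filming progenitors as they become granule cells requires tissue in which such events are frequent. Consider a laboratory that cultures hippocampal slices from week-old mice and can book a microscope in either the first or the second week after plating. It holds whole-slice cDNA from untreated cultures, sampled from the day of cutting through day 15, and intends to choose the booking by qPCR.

Most people would first measure NeuroD1, because it identifies differentiating progenitors in vivo. In cultured slices, however, its bulk mRNA can make both weeks look equally suitable even when granule cell production has fallen to about a tenth.

Base the booking on DCX and Hes5. With ΔCt defined as target Ct minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). Anticipate roughly half by day 3 and 20–30% later, with production falling further still. Book the earliest days and, because evidence across culture conditions is thin, check the timing with BrdU/Prox1 counts.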